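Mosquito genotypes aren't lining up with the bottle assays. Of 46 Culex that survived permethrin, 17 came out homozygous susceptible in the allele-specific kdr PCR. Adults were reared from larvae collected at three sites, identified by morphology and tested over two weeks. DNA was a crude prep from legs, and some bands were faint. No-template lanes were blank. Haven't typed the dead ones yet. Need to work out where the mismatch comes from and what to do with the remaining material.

My best bet is real survival without kdr, probably through P450 detoxification, which is common in Culex. Faint bands could also mean resistant allele dropout. Less likely are lookalike species, a substitution my primers miss, or weakening bottles.

First I'll re-extract the 17 plus a few clear kdr carriers and sequence across codon 1014. Changed calls would mean retyping everything from clean DNA. I'll also confirm species by PCR and check for clustering by site, date or bottle.

Then I'll type the dead, since I need both groups to test whether kdr predicts survival. Remaining bodies go individually into the freezer at −80°C.

If the susceptible calls hold, I'll test new adults in fresh bottles, with and without an hour's PBO pre-exposure, alongside a susceptible strain. Restored mortality would implicate P450s. Otherwise, I'll try DEF for esterases.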